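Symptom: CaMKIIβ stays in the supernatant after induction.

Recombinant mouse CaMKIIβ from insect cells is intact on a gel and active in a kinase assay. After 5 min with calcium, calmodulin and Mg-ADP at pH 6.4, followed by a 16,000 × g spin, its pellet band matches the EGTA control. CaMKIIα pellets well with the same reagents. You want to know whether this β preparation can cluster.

Likely cause: The spin is too gentle. Clusters of β appear to be smaller or less dense than those of α, so successful α pelleting does not validate it.

Remedy: Pre-clear the stock (100,000 × g, 45 min, 4 °C), repeat the induction, and ultracentrifuge equal volumes of induced and control reactions (100,000 × g, 30 min, 4 °C). Compare pellet/(pellet + supernatant) between them. The control accounts for sedimented free holoenzyme. Look for a rise above that background, weaker than with α. If controls mostly pellet, recheck the stock and spin more briefly.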